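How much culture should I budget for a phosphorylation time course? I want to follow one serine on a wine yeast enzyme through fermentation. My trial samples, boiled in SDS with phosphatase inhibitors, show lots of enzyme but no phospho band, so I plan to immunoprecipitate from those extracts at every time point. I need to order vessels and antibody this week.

Hold the order until you have checked your lysis. Boiling cells in SDS can eliminate the phospho band despite inhibitors while the enzyme stays visible, and immunoprecipitation may just repeat that failure. Halve one culture, boil one half as before, and break the other with glass beads in cold Triton buffer with inhibitors. Load that lysate without heating, and probe about 50 µg of each for phospho and total protein. If a specific band appears, you may need no enrichment. Evidence for this problem is slim, so let that comparison set your budget.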